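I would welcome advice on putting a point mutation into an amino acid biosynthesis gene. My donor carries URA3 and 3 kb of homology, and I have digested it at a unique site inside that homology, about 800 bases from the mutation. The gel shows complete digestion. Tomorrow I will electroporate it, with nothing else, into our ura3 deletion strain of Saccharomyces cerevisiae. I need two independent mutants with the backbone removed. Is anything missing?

The detail that matters is that your host is budding yeast. Cutting a donor beforehand can backfire in electroporated human fibrosarcoma cells with an intact target chromosome, where circular donor cleaved inside the cell gives more colonies and better targeting. In yeast, however, a plasmid opened within its homology recombines efficiently at the matching locus, and far more readily than an uncut circle. Your digest is the right preparation, so proceed as planned.

1. Desalt the DNA and electroporate it, taking a sample without DNA through the same steps.
2. Select on medium lacking uracil, and streak about a dozen transformants to single colonies.
3. Check both integration junctions by PCR and confirm that the mutation is present. Correct integration leaves the backbone between two copies of the homology region.
4. Grow several independent integrants without selection, then plate on 5-fluoroorotic acid to recover cells that have lost URA3.
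5. Sequence several derivatives of each, because excision can leave either the original or the mutant allele.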